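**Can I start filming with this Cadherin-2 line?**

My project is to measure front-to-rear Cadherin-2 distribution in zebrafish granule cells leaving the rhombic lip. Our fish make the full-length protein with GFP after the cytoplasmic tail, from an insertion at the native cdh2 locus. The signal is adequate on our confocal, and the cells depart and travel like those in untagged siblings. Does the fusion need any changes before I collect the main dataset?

No, use it as it is. Trouble arises when a reporter is overexpressed on top of native cadherin. Extra full-length protein can then block migration, as can a non-adhesive version whose tail probably competes for catenins. Such reporters should lose both EC2–EC4 and the tail.

Your GFP is in the endogenous gene, so there is no added pool of cadherin, and your cells migrate normally. This is the preferred way to measure native localization. Film with a membrane counterstain and calculate each third's share of cell fluorescence, scoring rest and elongation separately.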